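A bright RNA signal on a nitrocellulose membrane is easily read as RNA crosslinked to protein, since free RNA supposedly passes through. Some membranes, however, retain RNA that was never crosslinked, for reasons that remain unknown. More generally, a measurement that includes a solid also includes whatever that solid has unexpectedly kept.

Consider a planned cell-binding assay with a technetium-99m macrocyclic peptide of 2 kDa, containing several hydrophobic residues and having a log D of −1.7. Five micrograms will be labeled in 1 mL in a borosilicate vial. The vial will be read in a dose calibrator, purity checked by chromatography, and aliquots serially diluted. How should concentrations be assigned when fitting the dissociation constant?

The stock is measured together with its container, but only the liquid goes forward. Dilute molecules can accumulate on a wall through many slight attractions, and the total reading will not change. Like the membrane, the vial contributes signal that is credited to the wrong pool, although the chemistry need not be the same. If the stock is taken to be its nominal 2.5 μM, every concentration will be overstated, and affinity will appear too weak.

The error could be fivefold or more. Limited evidence shows that ordinary glass can hold over 80% of this tracer at 5 μg, notwithstanding its negative log D. Prepare it in silanized glass, starting with 15 μg and 750 MBq, or 100 GBq/μmol. This much carrier is also compatible with later imaging, because tumor uptake can peak at intermediate molar activity. Assay the withdrawn liquid and the empty vial separately. Then count a known volume of each dilution, correct for decay, and divide its activity concentration by the molar activity to obtain the value used in the fit.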